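A hurried reader of an HIV envelope blot may declare the protein fully cleaved because antibodies against one subunit show only the free piece. Yet those antibodies can, for unknown reasons, miss the probable uncut precursor, which contains that very subunit.

A microscopist may likewise declare parts of a hybrid fly ovary devoid of germ cells. Here the explanation is known: the antibody recognises one parent species' marker protein, and the young cells detectably make only the other's. In both cases, good signal from one form lends false authority to silence from another.

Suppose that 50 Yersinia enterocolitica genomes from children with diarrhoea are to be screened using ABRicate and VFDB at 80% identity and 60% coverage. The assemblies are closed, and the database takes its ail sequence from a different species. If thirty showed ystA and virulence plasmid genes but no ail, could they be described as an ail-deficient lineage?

The claim would rest on one representative recognising a different form, which is where presence can pass for loss. The reference acts as the antibody, and the isolates' gene as the other parent's protein. Thirty ordinary carriers could thus become a novel lineage. Indeed, ystA and the plasmid usually accompany ail, which points towards missed calls.

No loss could yet be inferred. This search can fail on every Y. enterocolitica copy of ail, probably through sequence divergence, despite succeeding on other virulence genes and on Y. pseudotuberculosis ail. Test it unchanged on a confirmed biotype 4 carrier, which a sound search should detect. Then annotate all fifty assemblies, and align candidates to Y. enterocolitica ail to exclude relatives such as OmpX. Report the confirmed count with the database version, thresholds and control result.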